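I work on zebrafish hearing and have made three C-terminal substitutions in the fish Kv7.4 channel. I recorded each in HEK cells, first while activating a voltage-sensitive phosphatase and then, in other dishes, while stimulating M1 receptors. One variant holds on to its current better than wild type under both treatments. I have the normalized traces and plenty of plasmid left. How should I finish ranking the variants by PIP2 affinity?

First measure absolute current density at a saturating voltage, with and without the PIP2-synthesizing kinase PIP5K, keeping channel DNA constant. Divide the mean with kinase by the mean without it. A ratio above that of zebrafish wild type, with low basal current, normal surface expression and full rescue, indicates a greater PIP2 requirement.

Your resistant variant could fit that description, because a slow response can fool both depletion assays and reverse the ranking. Report decay and recovery separately as kinetics. Evidence for such reversals is narrow, so confirm with diC8-PIP2 curves in excised patches.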